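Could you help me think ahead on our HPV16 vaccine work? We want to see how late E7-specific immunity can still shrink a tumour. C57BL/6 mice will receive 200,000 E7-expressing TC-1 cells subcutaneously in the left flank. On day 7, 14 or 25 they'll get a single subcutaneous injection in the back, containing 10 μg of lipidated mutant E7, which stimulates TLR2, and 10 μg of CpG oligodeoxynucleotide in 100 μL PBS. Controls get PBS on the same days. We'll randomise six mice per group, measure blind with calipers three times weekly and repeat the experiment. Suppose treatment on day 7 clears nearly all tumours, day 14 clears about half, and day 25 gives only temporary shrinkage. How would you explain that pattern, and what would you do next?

I'd start with what separates the vaccine from PBS: it supplies E7, but also TLR2 and TLR9 stimulation. Could those signals alone be shrinking the tumours by activating antigen-presenting cells? PBS doesn't cancel that contribution. To change my reading, though, one modest dose injected away from the tumour would have to eradicate established TC-1 growth without supplied antigen. CpG is most effective alone when given repeatedly or into the tumour, and TC-1 provokes little spontaneous immunity. I might expect a slight delay, but hardly near-complete clearance. The likelier role of the adjuvants is to help prime CD8 T cells against E7, which has a strong H-2Db-restricted epitope.

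Then I'd ask what differs between the treatment days. Priming takes roughly a week, so the T cells meet tumours at about days 14, 21 and 32. The later tumours contain many more cells, are harder to penetrate and have accumulated suppressive macrophages, myeloid cells and regulatory T cells. Follow-up also differs, so I'd observe each group for the same time after vaccination and check that day 25 mice aren't already near humane limits. That could truncate the comparison, but wouldn't produce shrinkage followed by regrowth.

My reading is that the vaccine induces effective E7-specific immunity, which growing tumour burden and immunosuppression increasingly outmatch. One dose can still shrink tumours at day 25, but durable clearance falls off from around day 14. Next I'd compare E7 49–57 tetramer-positive cells and their function in blood and tumour after early and late vaccination, to distinguish poor priming from local suppression. I'd include CD8 depletion and an irrelevant lipoprotein plus CpG arm as confirmation, and check regrowing tumours for E7 and MHC class I. Then I'd try rescuing day 25 treatment with a booster, plus myeloid cell depletion or PD-1 blockade as the profiling suggests.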